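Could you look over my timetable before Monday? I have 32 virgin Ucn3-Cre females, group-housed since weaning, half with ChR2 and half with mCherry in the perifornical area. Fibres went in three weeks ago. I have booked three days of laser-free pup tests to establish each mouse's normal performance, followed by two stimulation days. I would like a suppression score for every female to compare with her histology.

Replace those first three days with tether habituation without pups. A single unstimulated first encounter can establish parenting that this stimulation no longer overrides, so susceptible females would look resistant.

1. Test all 32 with laser ON, OFF, ON on consecutive days, starting at their first pup encounter.
2. Place two pups, one to four days old, opposite the nest for five minutes from snout contact. Stop at any bite.
3. Record retrievals, latency (censored for failures), nest time with pups and investigation bout length.
4. Test group by session. Expect mCherry mice to improve and ChR2 mice to fall back mainly on day three.
5. For fraction retrieved and fraction of time in the nest with pups, calculate d = OFF − second ON, then z = (d − mean control d)/s, where s is the pooled within-group standard deviation of d. Average the two z values; higher means more suppression.

This score is unvalidated, so check that it tracks latency changes and varies more in ChR2 mice than in controls. Compare groups during OFF too, because lingering suppression would shrink it.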